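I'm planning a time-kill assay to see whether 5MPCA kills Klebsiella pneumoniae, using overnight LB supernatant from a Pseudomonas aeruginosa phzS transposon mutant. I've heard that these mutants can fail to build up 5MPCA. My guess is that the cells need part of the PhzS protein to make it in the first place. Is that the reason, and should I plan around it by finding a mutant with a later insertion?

**Best answer:** The effect is real. In at least one strain, phzS mutants leave no substantial 5MPCA in overnight LB supernatant, so your assay could wrongly show it to be harmless. Your explanation is possible but unproven, as are conversion by another route and differences in expression or culture conditions. A later insertion is therefore a gamble. E. coli expressing phzA-G, phzM and phzS frameshifted at T998 does produce 5MPCA. Labs get differing results, so check either filtrate by LC-MS at m/z 239.0815. Plan your time-kill assay around confirmed E. coli filtrate, with an empty-vector control.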